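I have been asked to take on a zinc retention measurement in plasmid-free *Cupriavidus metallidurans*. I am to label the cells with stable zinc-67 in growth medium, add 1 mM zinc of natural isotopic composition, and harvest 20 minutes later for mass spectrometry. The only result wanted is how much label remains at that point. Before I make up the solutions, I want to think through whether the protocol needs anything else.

What stands out is that this is a stable-isotope endpoint in growth medium. I would object to 1 mM if I were measuring initial radiotracer efflux from zinc-replete cells in buffer, where this strain loses label about 40% more slowly than at 0.1 mM. In the assay I have been handed, though, both doses leave about the same label after 20 minutes. Nobody wants an initial rate, so a weaker chase would make little difference to my number. I will prepare the 1 mM chase and report the label remaining at 20 minutes.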